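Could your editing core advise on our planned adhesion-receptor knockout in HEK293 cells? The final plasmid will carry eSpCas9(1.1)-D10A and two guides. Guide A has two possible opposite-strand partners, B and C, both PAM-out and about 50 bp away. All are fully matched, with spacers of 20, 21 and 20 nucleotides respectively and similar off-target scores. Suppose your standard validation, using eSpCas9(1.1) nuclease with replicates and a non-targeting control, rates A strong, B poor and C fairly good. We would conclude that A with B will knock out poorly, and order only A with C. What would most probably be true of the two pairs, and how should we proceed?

Both pairs have suitable PAM-out geometry and spacing, and their off-target scores are similar, so those features do not separate them. The notable difference is B's 21-nucleotide spacer. Enhanced-specificity Cas9 variants often tolerate extended guides poorly, which could explain its nuclease score, although a fully matched extension is not invariably harmful.

What matters is whether that score carries over to the nickase. A nuclease indel assay largely reports cutting of both strands, by the HNH and RuvC domains. The D10A enzyme needs only HNH to cut the strand paired with the guide. The eSpCas9(1.1) substitutions weaken contacts with the displaced strand, which RuvC cuts, and an extra nucleotide at the guide's 5′ end lies near RuvC. It is therefore plausible that B supports binding and nicking while giving few complete breaks. Isolated nicks are usually repaired cleanly, so such a guide would look poor in validation yet supply everything the paired nickase requires.

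Alternatively, B could fold badly, bind poorly or fail to activate HNH, any of which would also impair the pair. Replicates and a non-targeting control cannot distinguish these explanations. Paired nicks also produce long overhangs that are repaired differently from blunt cuts, further weakening the assumption that the poorer nuclease guide sets the pair's efficiency.

A with C will probably work. A with B is also reasonably likely to work much better than B's score suggests, and could match it, although their ranking remains uncertain. Order both pairs and compare them in the final eSpCas9(1.1)-D10A backbone, choosing by loss of surface receptor.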